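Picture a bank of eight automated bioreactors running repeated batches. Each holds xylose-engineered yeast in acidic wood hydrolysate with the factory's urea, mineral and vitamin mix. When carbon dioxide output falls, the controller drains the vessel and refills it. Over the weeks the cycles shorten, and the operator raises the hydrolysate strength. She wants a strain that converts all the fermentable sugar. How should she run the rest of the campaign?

She should first measure xylose in the drained broth. Falling carbon dioxide tells you that activity has slowed, and that can happen with plenty of sugar left. These cells work through hexoses, then acetate, then xylose. If thin nutrition halts them early, the controller is probably rewarding survival and a fast start, while xylose use earns nothing.

So put most vessels, say six, on 10 g/L yeast extract, to let them grow dense enough to reach xylose. Drain far enough that each refill begins at OD600 0.1 or lower, because a heavy heel of cells withstands inhibitors without adapting. Confirm xylose depletion before cycling.

You will object that the factory cannot afford yeast extract. It may never need any. Some clones evolved this way also consume xylose on urea and minerals. Some do poorly, which is why she must screen isolates from every vessel in concentrated factory medium, putting residual xylose and biomass above lag.

The evidence here is slim and the mechanism unproven. If her drains stay free of xylose, she can reasonably carry on.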